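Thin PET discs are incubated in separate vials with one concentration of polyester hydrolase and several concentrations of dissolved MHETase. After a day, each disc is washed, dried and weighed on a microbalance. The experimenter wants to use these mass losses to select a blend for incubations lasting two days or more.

Mass loss integrates rate. Write that rate as v × a(d) × b(d,t), where v is the unhindered rate, a is the fraction surviving interference at MHETase dose d, and b is the fraction surviving MHET inhibition.

Initially MHET is scarce, so b ≈ 1 and even small doses can only match or trail the control. Later, b falls furthest without MHETase, letting intermediate doses repay their deficit.

Therefore, weigh parallel discs every 12 hours through harvest, and maximize loss(d,t)/loss(0,t) at harvest. Evidence is mixed, so check whether your ratios actually cross one.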